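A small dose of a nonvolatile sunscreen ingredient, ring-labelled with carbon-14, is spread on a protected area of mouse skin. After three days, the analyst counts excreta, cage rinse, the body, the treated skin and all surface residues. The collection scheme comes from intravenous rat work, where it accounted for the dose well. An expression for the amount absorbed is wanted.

Nothing here samples breath, although species and route have both changed. Absorbed label, A, stays in the body, B, is excreted, E, or is exhaled, X:

A = B + E + X.

Counting only B + E therefore misses the fraction X/A. Because metabolism generates CO₂, neither nonvolatility nor ring labelling makes X zero, and neither rat nor oral mouse values bound it. X/A can be roughly one quarter, though evidence is sparse. Measure X throughout, using sealed, flow-through chambers feeding two isopropanol and then two 1 N NaOH traps on ice.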